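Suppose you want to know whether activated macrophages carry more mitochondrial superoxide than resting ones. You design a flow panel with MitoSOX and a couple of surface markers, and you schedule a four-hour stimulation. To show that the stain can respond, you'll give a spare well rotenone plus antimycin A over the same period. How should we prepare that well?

Make it four wells: vehicle and inhibitors, each with and without glucose. Here's why. Certain renal carcinoma lines show almost no MitoSOX increase after 4–6 hours of these drugs in glucose, and little from starvation alone. Combine drugs and starvation, and the signal jumps. One ordinary well could therefore make good dye look bad.

Laboratories disagree on this, and for macrophages you'll have to find out. Gate out dead cells and compare each treated median with its own vehicle. Keep your usual medium if it shifts clearly, and go glucose-free if only that works.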